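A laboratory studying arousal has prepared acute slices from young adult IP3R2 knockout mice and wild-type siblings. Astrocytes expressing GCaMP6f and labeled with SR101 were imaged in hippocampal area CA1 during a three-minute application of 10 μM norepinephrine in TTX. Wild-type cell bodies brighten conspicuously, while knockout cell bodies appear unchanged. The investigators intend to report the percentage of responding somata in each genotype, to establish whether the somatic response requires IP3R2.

A responder count misleads when mutant cells retain a smaller signal that still crosses the threshold. This can happen in the ventral tegmental area, where IP3R2 knockout somata may answer norepinephrine with a low, lasting elevation. Evidence for that is limited, and laboratories differ even over wild-type responses there, so anyone working in that region must check their own preparation.

These recordings, however, come from the hippocampus, where deleting IP3R2 largely silences somata. The planned count suits the question and proceeds as usual.

1. Outline SR101-positive, indicator-expressing somata without reference to their activity. An image at 820 nm helps, because GCaMP6f fluorescence there does not depend on calcium. Silent cells must be included in the denominator.
2. Extract each soma's fluorescence from the 920 nm movie. Calculate ΔF/F0 = (F − F0)/F0, taking F0 as the average before drug delivery.
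3. Mark onset where the whole-field signal passes its baseline mean by two standard deviations. For fields that never do so, use the typical wild-type delay on the same perfusion system.
4. Score a soma as responding if it exceeds its own baseline mean by four standard deviations during the next minute. Inspect the movie to exclude crossings caused by tissue movement.
5. Divide responders by all outlined somata in each slice. Check that the wild-type scores bear out the brightening seen by eye.
6. Average the slice percentages within each mouse, and compare genotypes with the animal as the unit of replication.

If responders are common in wild types and rare in knockouts, the ordinary conclusion stands: the somatic response to norepinephrine in these CA1 slices depends largely on IP3R2. State the conclusion for cell bodies, since fine processes were not scored.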